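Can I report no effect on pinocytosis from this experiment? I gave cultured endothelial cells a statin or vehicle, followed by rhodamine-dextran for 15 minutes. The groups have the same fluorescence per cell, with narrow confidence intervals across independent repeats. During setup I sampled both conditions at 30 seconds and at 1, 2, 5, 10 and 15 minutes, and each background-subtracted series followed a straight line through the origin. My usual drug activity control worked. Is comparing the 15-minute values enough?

Yes, your comparison is sound, and you can keep the 15-minute endpoint.

A null result becomes ambiguous when cells return an appreciable share of the tracer to the medium during labeling, which some do within minutes. The signal is then a balance of intake and release, and a drug that inhibits both can seem inactive. In that situation you would need a pulse of about one minute and a separate measurement of efflux.

What settles your case is the setup series. Appreciable release would make accumulation start steeply and then bend toward a shallower slope. Your signal is proportional to time from 30 seconds onward, with and without the statin, so the endpoint gives the same rate as a very brief pulse would.

Subtract background, divide by 15 minutes, and calculate the statin-to-vehicle ratio for each independent repeat. Report the average ratio with its confidence interval, and show the straight lines alongside it. You can conclude that this dose had no detectable effect on the rate of fluid entry in these cells.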